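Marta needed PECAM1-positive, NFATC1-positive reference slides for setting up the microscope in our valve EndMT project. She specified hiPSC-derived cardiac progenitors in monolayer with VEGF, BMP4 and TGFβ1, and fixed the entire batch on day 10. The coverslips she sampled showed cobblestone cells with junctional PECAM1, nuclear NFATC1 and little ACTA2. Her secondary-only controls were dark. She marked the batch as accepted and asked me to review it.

Her acceptance is sound. This cocktail causes concern when living cells must remain endothelial after specification, as the untreated controls of an EndMT assay must. They can look clean on day 10 and still lose their markers by day 16, probably because BMP4 and TGFβ1 themselves promote the transition. For that use, monolayer progenitors made with Wnt3a/BMP4 and then FGF2/BMP4 are better specified in E6 with 100 ng/mL VEGF alone, continued in the controls. Results and timing vary between labs, so anyone running that assay should also stain untreated cells at its endpoint.

Marta, however, fixed the entire batch on day 10. Her cells have no further time in culture in which to change, and the state she inspected is the state she will use. The staining directly answers whether the slides show both markers in the right places, and the dark controls argue against nonspecific binding of the secondary antibodies. I approved the batch, and she can set up the microscope as planned.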